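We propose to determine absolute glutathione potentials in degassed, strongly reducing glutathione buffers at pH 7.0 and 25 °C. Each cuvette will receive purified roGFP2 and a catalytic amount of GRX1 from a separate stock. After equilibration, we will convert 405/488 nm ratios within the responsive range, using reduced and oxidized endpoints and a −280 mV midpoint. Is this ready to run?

I checked whether the published constant describes the material actually being used, since a value inherited from a different form misrepresents the new one. That happens when glutaredoxin is fused to roGFP2's N-terminus. The midpoint appears to fall to about −290 mV, and using −280 mV makes results about 10 mV too oxidizing. But that requires an altered sensor protein.

Here GRX1 comes from its own tube. A little free catalyst speeds equilibration without moving the equilibrium, and the sensor remains ordinary roGFP2, whose midpoint lies within a few millivolts of the proposed figure. I recommend running the measurements as written, with −280 mV.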